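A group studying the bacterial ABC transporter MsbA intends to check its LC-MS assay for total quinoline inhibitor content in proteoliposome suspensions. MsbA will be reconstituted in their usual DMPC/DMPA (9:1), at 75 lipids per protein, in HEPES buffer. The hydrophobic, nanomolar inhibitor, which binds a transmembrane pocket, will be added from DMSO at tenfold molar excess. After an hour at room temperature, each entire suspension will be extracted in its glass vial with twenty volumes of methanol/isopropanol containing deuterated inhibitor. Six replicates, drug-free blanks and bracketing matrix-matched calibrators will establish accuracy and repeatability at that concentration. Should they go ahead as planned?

DMPC melts at about 24 °C, and adding DMPA raises and broadens the transition, so these membranes may be largely gel-like at room temperature. With only 75 lipids per protein, they will also be crowded. Both features could affect MsbA's conformation and the inhibitor's access to its pocket, which would matter for measuring binding or transport. Here the quantity is total inhibitor in the suspension, and that is the same whether the compound is bound, dissolved in lipid or free in buffer.

A hydrophobic compound added from DMSO could precipitate or stick to the container, and sampling an aliquot would then give low or erratic values. Extracting the entire suspension in its original glass vial removes that sampling step and exposes the wall-bound material to solvent. Retention in the nanomolar pocket is also unlikely, because twenty volumes of methanol/isopropanol should dissolve the bilayer and denature the protein. At tenfold excess, most of the inhibitor cannot occupy the pocket in any case.

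The likeliest remaining source of bias is ion suppression by phospholipid and HEPES. The deuterated inhibitor should experience nearly the same suppression as the analyte, and if deuteration shifts its retention slightly, the matrix-matched calibrators will share that effect. Bracketing covers instrument drift, while drug-free blanks reveal interfering peaks. Six replicates with a known added amount give a reasonable estimate of accuracy and repeatability, and the group is claiming these only at the tested concentration.

For the assay to pass these tests and still mislead, someone would have to read its result as bound or membrane-associated inhibitor, which the group does not propose to do. The procedure measures the total they want, and they should go ahead as planned.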